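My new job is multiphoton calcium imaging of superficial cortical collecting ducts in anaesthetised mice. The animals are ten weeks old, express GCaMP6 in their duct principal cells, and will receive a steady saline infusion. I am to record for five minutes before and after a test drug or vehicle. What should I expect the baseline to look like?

These cells sit within an intact organ, and anything sent to them from outside might be stopped on the way, leaving a false blank. Lipid transfer between cultured cells can similarly vanish across a fine membrane, possibly because its carriers cannot pass.

Rhod-2 AM placed under the capsule barely labels collecting ducts, even with export blocked, probably through poor access. Dye users therefore need micropuncture. But that failure requires an indicator that has to travel, and my cells make their own. There is nothing to deliver, so I can image as usual.

I expect fluorescent cells, some oscillating without treatment. With Rhod-2, spontaneous peaks in flowing ducts are roughly threefold, although GCaMP6 may give a different amplitude. I will use the full five-minute baseline and compare changes in peak frequency between drug and vehicle animals.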